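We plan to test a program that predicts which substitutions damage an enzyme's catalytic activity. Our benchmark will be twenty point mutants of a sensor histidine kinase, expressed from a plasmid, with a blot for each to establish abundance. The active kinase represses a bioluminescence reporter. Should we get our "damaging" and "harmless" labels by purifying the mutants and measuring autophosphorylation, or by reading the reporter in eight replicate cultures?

Most people would worry that an unstable protein could be mistaken for a catalytic failure, but your blots will identify missing protein.

I'm more concerned that "harmless" would rest on a system finishing a task for which it may have capacity to spare. Where supply far exceeds need, much of it can vanish before the outcome changes. Yeast cells keep delivering cargo to their peroxisomes despite a transport defect because they have a large surplus of the carrier Pex7. The defect appears when the carrier is made scarce.

Your surplus is kinase activity, and plasmid expression may enlarge it. Severely impaired mutants can repress the reporter completely, so errors would run towards "harmless", and the program would be penalised for correct predictions.

Take the purification route. Calling a substitution catalytically harmless requires a direct assay, because blots only count protein and eight cultures only measure the same plateau more precisely. Include wild type and a negative control with the phosphoaccepting histidine changed to alanine. Incubate equal amounts with [γ-32P]ATP, run SDS-PAGE, and normalise the autoradiograph to Coomassie staining. Use times within the linear part of a wild-type time course, repeat at least three times, and divide each mutant's slope by wild type's. Half of normal is a reasonable, if arbitrary, cutoff. Leave out of the benchmark any mutant whose confidence interval spans it.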